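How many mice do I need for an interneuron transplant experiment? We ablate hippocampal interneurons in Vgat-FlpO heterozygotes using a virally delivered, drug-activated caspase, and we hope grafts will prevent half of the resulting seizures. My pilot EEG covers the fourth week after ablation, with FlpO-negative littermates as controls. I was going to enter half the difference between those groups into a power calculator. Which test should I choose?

Your effect size needs fixing first. Vgat-FlpO heterozygotes can have spontaneous seizures after injection and implantation with no ablation, sometimes about as often as mice ablated weeks earlier. Your pilot credits all of that background to cell loss. If ablation explains only half the gap, your target effect halves, and you need roughly four times as many mice at the same variance.

Run a new pilot in carriers randomized to activating drug or vehicle, plus reporter-only carriers given the drug. After identical surgery and two weeks of healing, collect at least seven days of continuous video-EEG. Then treat, and keep recording for at least four weeks. Evidence for the background is narrow, and these recordings will show whether your colony has it.

Calculate each mouse's weekly change from baseline and subtract the control mean from the ablated mean. Power the transplant experiment on half that difference, using the variability from the weeks when grafts should act. Early clusters would overstate the lasting effect. If carriers already seize at baseline, you are at most testing rescue of an epilepsy that ablation worsened.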